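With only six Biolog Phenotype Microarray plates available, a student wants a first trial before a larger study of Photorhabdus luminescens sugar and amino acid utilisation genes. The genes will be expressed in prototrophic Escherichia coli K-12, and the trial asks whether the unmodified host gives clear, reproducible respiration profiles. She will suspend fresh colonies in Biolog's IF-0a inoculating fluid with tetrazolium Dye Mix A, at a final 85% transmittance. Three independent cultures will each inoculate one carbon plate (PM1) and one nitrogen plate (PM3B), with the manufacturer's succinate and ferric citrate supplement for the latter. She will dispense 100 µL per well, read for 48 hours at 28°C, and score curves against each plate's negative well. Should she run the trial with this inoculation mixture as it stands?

The mixture must supply whatever each plate does not test, without supporting enough background respiration to obscure the substrates.

On PM1, the wells provide carbon and the fluid supplies the basal salts. Succinate would produce colour throughout this plate, but it is being added only for PM3B, where a carbon source is required. K-12 respires succinate aerobically, and neither succinate nor ferric citrate introduces nitrogen. Its inability to use citrate aerobically as a carbon source is irrelevant, because ferric citrate serves to deliver iron.

A missing growth factor could flatten the profiles, as can happen with cloning strains that need thiamine, leucine or proline. This host is prototrophic, so no such supplement is required, and adding amino acids would risk raising the background.

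The inoculum itself could carry nutrients. A transmittance of 85% corresponds to an absorbance of about 0.07, or several million cells in 100 µL. That is a few micrograms of dry biomass containing a few tenths of a microgram of nitrogen, only part of which can be recycled. Even a few millimolar nitrogen substrate would supply several micrograms, roughly ten times more. Stored carbon is similarly small beside a millimolar carbon source. Reserves may give some early colour, but should not sustain the response expected from a good substrate, and the negative wells will show their contribution.

Dye Mix A is intended for Gram-negative bacteria such as E. coli, and the density is the usual one for this assay. Temperature is the more relevant departure, since metabolism at 28°C may run at about half its rate at 37°C. Reading for 48 hours compensates by giving roughly the equivalent of a day at the higher temperature. Poor substrates may remain weak, but readily used sugars and nitrogen sources should have ample time to separate from the negative wells.

Finally, three independent cultures on two plate types use exactly six plates and provide biological triplicates of each profile. That is enough for a first assessment of clarity and reproducibility in the unmodified host, which is all this trial asks.

None of these considerations calls for a change. She should run the trial with the inoculation mixture as it stands.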